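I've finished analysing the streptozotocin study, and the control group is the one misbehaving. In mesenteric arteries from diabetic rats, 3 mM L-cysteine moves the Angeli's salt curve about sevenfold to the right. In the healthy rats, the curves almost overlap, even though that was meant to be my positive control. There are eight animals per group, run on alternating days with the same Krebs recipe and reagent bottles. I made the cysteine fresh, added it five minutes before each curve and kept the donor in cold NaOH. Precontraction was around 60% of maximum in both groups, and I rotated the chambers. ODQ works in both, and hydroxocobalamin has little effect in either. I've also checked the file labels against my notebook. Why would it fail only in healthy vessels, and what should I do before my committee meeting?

My first suspect is the buffer, even though both groups shared it. Check whether your Krebs contains EDTA. Without it, cysteine can fail to block Angeli's in healthy rat mesenteric arteries while still working in diabetic ones. Trace metals consume cysteine and can convert nitroxyl to NO. Healthy vessels could respond well to that NO and hide the block, while diabetic vessels, whose excess superoxide removes NO, would depend more on nitroxyl and still show it. That mechanism is unproven, but your weak hydroxocobalamin effect doesn't clear the buffer, since it can do little even when missing EDTA is the problem. It also leaves open NO or nitrosothiol formation once cysteine is present.

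The other possibility is a real difference in vessel sensitivity, either to cysteine itself or to whatever dilator survives it. Start with the data you have. Plot each animal's pEC50 and maximum with and without cysteine, since a fall in either counts as inhibition, and see whether the groups differ before cysteine or only after it. Check the traces for cysteine lowering tone or making it fade in healthy rings, since that would masquerade as relaxation. Test the interaction between diabetes and cysteine directly, with the animal as the unit.

Then use two or three healthy rats, splitting rings between Krebs with and without about 25 µM EDTA, each with and without cysteine. Restored inhibition implicates metals. On further rings, run a cysteine time control without donor, cysteine plus hydroxocobalamin (100 µM) against Angeli's, and DEA/NO with each scavenger. If the combination blocks where cysteine alone fails, NO is probably carrying the remaining response. If you already use EDTA, prioritise these controls and measure bath thiol with Ellman's reagent at the end of a curve.

Tell the committee that the difference is reproducible, but that the failed positive control means you can't yet interpret it as a diabetes effect on nitroxyl signalling. The diabetic shift still supports nitroxyl involvement without proving it, while the healthy result is inconclusive. ODQ doesn't settle that, because it blocks responses to both species. If changing the buffer fixes the controls, you'll need to repeat both groups in it, so hold on to any remaining diabetic animals your protocol allows.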